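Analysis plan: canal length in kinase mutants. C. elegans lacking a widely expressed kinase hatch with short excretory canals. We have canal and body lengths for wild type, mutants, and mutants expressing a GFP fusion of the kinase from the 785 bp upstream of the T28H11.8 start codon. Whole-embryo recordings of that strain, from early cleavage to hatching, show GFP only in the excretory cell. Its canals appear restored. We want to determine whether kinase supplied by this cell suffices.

A hasty claim of autonomy would credit the wrong cell if rescue came from other embryonic tissues, as is possible with the pgp-12 or glt-3 promoters. Here, the rescuing protein was followed throughout embryogenesis and detected only in the excretory cell, so the standard interpretation applies.

We will divide canal length by body length and compare transgenic mutants with both control groups, reporting differences with confidence intervals. If the measurements confirm rescue, we will conclude that expression in the excretory cell is sufficient and that the kinase acts cell-autonomously.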